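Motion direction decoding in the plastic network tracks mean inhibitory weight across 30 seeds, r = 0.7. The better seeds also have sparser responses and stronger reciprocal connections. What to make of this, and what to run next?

Inhibition may well be sharpening direction tuning, but all three features could simply mark seeds where learning went well. The correlation is convincing (95% interval roughly 0.45 to 0.85), provided a couple of outliers aren't driving it.

Next, freeze plasticity and scale the inhibitory weights by 0.5, 0.75, 1, 1.5 and 2 in every seed, refitting the decoder each time. If poor seeds improve with more inhibition and good ones worsen with less, inhibitory strength matters. Repeat with firing rates restored by a bias current, to see whether it acts just by lowering activity. Also test never-trained random networks scaled to each seed's final excitation/inhibition balance, since shuffling learned weights can destabilise firing. Equal decoding means balance suffices here, while worse decoding with similar dynamics supports learned structure.

If scaling does little, rewire to break reciprocal pairs while preserving each cell's total input, and compare with equal rewiring elsewhere. If neither matters, clamp inhibition at different levels during training, since it may shape what gets learned.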